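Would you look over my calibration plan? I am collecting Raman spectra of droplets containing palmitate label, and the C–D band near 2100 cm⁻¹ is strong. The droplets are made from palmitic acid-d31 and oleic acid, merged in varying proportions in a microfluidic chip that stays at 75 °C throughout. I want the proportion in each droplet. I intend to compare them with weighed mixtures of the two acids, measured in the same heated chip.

Your standards are appropriate. That pair causes trouble when dried, unevenly mixed spots are used to represent the ordered droplets of palitmate-fed cells. At 75 °C, both of your acids are melted and form one liquid, and your standards are the same material in the same state as your samples.

Go ahead with a series that brackets your expected proportions. Melt and mix each standard thoroughly before loading, let it reach chip temperature, and record several positions with the settings you use for droplets. Subtract the chip and carrier background, then integrate the C–D band over 2000–2300 cm⁻¹ and the C–H band over roughly 2800–3050 cm⁻¹.

Plot the C–D/C–H area ratio, R, against the known palmitic/oleic molar ratio, m, and fit R = am + c. For each unknown, calculate m = (R − c)/a. Its palmitic acid mole fraction is m/(1 + m). Check the line with a separately weighed mixture, and use repeat measurements to estimate the uncertainty.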